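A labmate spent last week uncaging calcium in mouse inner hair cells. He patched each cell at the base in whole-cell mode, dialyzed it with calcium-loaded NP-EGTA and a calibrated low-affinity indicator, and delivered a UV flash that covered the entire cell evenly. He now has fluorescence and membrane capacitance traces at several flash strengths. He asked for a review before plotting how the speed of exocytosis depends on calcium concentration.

Most people would begin by fitting each capacitance rise and plotting its rate against the measured postflash calcium, and that is the right approach here.

A basal pipette full of NP-EGTA does deserve attention when calcium is released in one small spot and timed as it travels along the cell. Fresh chelator from the pipette probably absorbs the advancing signal, so spread can look sluggish and lopsided. Such measurements belong in intact cells loaded with AM esters.

His flash, however, raised calcium everywhere at once. There is no travel time or direction to distort, and the indicator reports the concentration actually reached. He also needs electrical access to measure capacitance, and he benefits from a defined internal solution.

He should keep these recordings and proceed. He can exclude cells with unstable series resistance or leak, confirm that the indicator stayed within range, and check that calcium was roughly steady over the fitting window. He can then fit the fast capacitance component with an exponential and plot its rate constant against calcium concentration.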